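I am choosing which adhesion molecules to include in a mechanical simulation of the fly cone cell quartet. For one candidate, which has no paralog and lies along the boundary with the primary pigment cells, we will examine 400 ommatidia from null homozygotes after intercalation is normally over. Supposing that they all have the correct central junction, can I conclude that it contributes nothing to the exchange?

Your experiment shifts adhesion in all cells together, whereas junctions may move according to the differences among them. A shared shift can leave those forces in balance. Roughest probably illustrates this: intercalation survives its mutation throughout the eye, yet fails more often than not in mosaic clusters with both primary pigment cells mutant. Your candidate may behave differently, but neither its peripheral location nor your sample size excludes such an effect, and you might omit a term that the model needs.

Conclude only that uniform absence permits intercalation. Before dropping the term, generate small, marked clones of that null. Tabulate failures separately for mutant cells losing contact, gaining contact and enclosing the quartet, splitting each by one or both cells mutant. If any class fails more than both homozygotes and wild-type clusters in the same tissue, keep the protein, and let its level vary by cell.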